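A fast band that strengthens during a selection for self-cleaving DNA is easily mistaken for growing catalytic activity. Yet leftover salt lets some uncut, guanine-rich strands fold tightly enough to run with the cut ones. They can take over the pool without cleaving anything.

A swelling chromatography peak can mislead people who engineer leaves to make taxadiene, a drug precursor. An added enzyme raises one of the plant's own compounds, which overlaps the product and shares its main ions. Each time, arriving at the right place is taken as proof of identity, and the expected substance is overcounted.

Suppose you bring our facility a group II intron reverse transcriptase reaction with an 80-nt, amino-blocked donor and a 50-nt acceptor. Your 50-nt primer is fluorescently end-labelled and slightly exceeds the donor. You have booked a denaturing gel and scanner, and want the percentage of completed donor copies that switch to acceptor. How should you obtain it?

Your 130-nt region is as ambiguous as the fast band or the peak. Its intruders are cDNAs without acceptor, made when the enzyme jumps to another donor's interior or blocked end, or when free primer starts at a template end. Counting them overstates switching. Unfolding or better separation helps in the other cases, but these products can truly match yours in length, so we advise sequencing.

Load no-acceptor and primer-plus-acceptor controls. Measure completed, unswitched signal (U) and each longer region (I). Excise those regions, amplify without requiring acceptor sequence, and collect about 100 independent reads apiece. Score the fraction beginning with a properly primed, complete donor copy (c), and the fraction of all reads where such a copy continues into acceptor (a). The weighting is not yet validated, so report your result as an estimate: 100 × Σ(I × a) / [U + Σ(I × c)].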